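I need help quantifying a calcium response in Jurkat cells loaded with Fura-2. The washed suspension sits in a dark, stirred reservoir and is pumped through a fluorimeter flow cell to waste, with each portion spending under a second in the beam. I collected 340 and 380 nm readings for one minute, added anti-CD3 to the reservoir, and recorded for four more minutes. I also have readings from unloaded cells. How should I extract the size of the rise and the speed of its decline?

When the same cells are illuminated for minutes, their two Fura-2 signals can bleach at different rates and make the ratio drift. Such recordings need an exponential fitted before the stimulus, extended forward and divided out. Your cells pass through the beam once and go to waste. Those measured last have received no more light than those measured first, so bleaching cannot build up along the trace, and an ordinary fixed baseline is appropriate.

Subtract the unloaded-cell reading at each wavelength and divide the 340 signal by the 380 signal. Find the mean of the first minute, discarding points outside two standard deviations, and take it away from the entire series. The highest point of the response gives the amplitude A and the peak time tp.

Describe the decline with A·exp[−(t − tp)/τ] and check the residuals. Jurkat cells often sustain raised calcium after anti-CD3, so if yours level off at a height C, use (A − C)·exp[−(t − tp)/τ] + C instead. Report the amplitude, τ and any plateau as properties of the whole population.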